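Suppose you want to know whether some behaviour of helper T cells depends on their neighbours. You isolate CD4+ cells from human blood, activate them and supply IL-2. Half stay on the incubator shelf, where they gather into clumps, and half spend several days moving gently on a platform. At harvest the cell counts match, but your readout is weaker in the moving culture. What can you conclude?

You cannot yet credit contact alone, because the moving cells are probably less activated. Predict lower surface CD25 and ICAM-1, even though you supplied IL-2 and growth held steady. One untested explanation is that clustered cells pass each other local signals that the medium cannot replace. Any readout that tracks activation could then fall too.

So we measure the baseline. Activate each donor's cells as one pool and distribute them into matching plates at the same volume and density. Stain for both markers then, around two days later, and whenever you take your readout. Use the brightness of the whole live, single-cell population, since percent positive can miss dimming. Divide shaken brightness by static brightness and take the base-two logarithm. Zero means no change, and minus one would mean a halving.

If your values are negative, report a combined effect of movement, contact and activation. Check clumping and viability, and restrict contact another way, perhaps with LFA-1 blockade on the shelf. This prediction rests on little evidence, and laboratories differ, so test it yourselves.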